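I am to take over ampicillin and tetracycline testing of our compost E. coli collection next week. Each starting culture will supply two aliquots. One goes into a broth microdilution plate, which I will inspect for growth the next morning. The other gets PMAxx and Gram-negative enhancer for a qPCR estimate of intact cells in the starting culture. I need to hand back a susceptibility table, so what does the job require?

The step that matters most is reading each minimum inhibitory concentration from growth in the plate, since that alone determines my table.

Seeing enhancer and ampicillin on one worksheet does make me pause. When susceptibility is inferred from PMAxx signal, enhancer makes ampicillin-resistant E. coli seem susceptible, while leaving it out makes tetracycline-susceptible cells seem resistant. For that assay I would add it only after tetracycline. I would also expose resistant and susceptible strains to the drugs in every run, because live and heat-killed controls would give me no warning.

But when I trace my tubes, neither dye nor enhancer ever reaches the growth plate, so neither can alter the result. The qPCR aliquot is fine too, as live cells tolerate enhancer when no drug is present.

I will inoculate the twofold drug dilutions as normal, with growth, sterility and quality-control strain wells. After incubation I will record the lowest concentration that prevents visible growth, apply our usual breakpoints and fill in the table with no change to the procedure.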